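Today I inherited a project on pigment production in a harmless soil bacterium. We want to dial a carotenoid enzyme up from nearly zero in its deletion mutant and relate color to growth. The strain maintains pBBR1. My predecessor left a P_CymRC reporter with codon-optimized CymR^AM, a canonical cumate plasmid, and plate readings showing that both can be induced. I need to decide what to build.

The usual move is to put the enzyme straight into the evolved circuit, but that risks colored cells before I add anything. On pBBR1 in E. coli and Burkholderia, the S110G and A171V substitutions weaken the off state and squeeze the graded response into lower doses. Being outside the DNA-binding domain does not make them harmless to repression.

First, I will restore both serine 110 and alanine 171, retaining P_CymRC and the rest of the codon-optimized cassette. This is the change that matters most. The product is called CymR^GV, although those residues are wild type.

Second, I will compare it with both parents on one backbone. I expect it to leak least, but the ranking is unproven in my organism. If the order differs, I will swap residues in both directions to distinguish protein effects from codon and promoter effects. I also need to check whether this soil strain degrades cumate, which would require separate validation.

Third, I will test solvent alone and a series from a few micromolar to about 200 µM, extending it until output levels off. Expression is (fluorescence − blank fluorescence)/(OD600 − blank OD600). I will score the floor, the ceiling and the width of the graded region separately.

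Fourth, I will examine uninduced cells by western blot, then put the enzyme into the deletion mutant and compare uninduced pigment with an enzyme-free control. An undetectable amount of enzyme can still make product. If it makes enough to matter, I will try single-copy integration and repeat the assay.

Finally, I will grow cells with an empty circuit and with a circuit-free backbone, both with and without cumate. CymR alone can shift the Burkholderia proteome, so I cannot assume that my uninduced cultures are a neutral reference when I attribute growth differences to pigment.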